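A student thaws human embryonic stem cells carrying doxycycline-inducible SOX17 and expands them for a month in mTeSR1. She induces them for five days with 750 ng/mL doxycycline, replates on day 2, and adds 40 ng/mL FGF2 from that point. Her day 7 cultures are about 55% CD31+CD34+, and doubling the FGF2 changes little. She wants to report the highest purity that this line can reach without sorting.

Reporting 55% as the line's ceiling would treat a possible effect of culture history as a fixed property of the cells.

Question 1. Which influential variable has she left untested?

She has never varied the maintenance medium. Cells grown in albumin-free E8 before SOX17 induction can reach around 90% purity, well above what is typical after mTeSR1. Her doubling experiment missed this because FGF2 gives little further benefit above 25 ng/mL.

Question 2. What exactly should she do next?

She should divide her stock, keeping one part in mTeSR1 and growing the other in E8 for about three passages. Both should then receive her original doxycycline, replating and FGF2 schedule. She should measure CD31/CD34 co-staining and VE-cadherin on matched days between 5 and 8, including controls without doxycycline or FGF2.

Question 3. If E8 performs better, what may she conclude?

She may adopt it for this line and protocol. She cannot blame albumin, because other ingredients also differ. Support for the effect is still narrow, so each new line deserves its own comparison.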